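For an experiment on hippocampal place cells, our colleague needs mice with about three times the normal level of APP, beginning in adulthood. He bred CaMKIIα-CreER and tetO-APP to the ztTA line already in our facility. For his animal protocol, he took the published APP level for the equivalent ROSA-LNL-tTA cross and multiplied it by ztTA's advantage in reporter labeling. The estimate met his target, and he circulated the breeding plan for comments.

The estimate should be replaced with about one times endogenous, meaning no added APP, until a blot shows otherwise. His multiplication assumes that both converters work in this cross and differ only in strength. Yet ztTA can fail completely with neuronal CreER and tetO-APP, despite its CAG promoter. He should obtain ROSA-LNL-tTA and plan around two- to threefold expression, checking that this range suits his experiment.

His existing triples are still worth testing, since the failure is unexplained and documented by only one laboratory. For either converter, he needs about four induced triples and similar numbers of untreated triples, converter-plus-responder, responder-only and nontransgenic mice. He should induce at eight weeks and harvest two weeks afterward. A 6E10 blot with a positive lysate will show whether human APP is present. Y188 signal divided by GAPDH, and then by the nontransgenic mean ratio, will give the fold level. If nothing is expressed, he can check excision and tTA transcripts or simply change converters. Large-scale breeding should wait for that answer.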